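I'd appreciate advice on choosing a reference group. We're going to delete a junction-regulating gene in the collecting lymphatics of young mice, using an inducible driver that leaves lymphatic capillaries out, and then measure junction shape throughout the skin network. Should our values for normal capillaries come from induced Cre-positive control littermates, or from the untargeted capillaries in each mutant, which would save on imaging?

A quick within-mutant comparison could define damaged capillaries as normal. In juvenile mouse ears, Efnb2 deletion in collectors and blood vessels disorganizes buttons in the normally spared capillaries, probably secondary to collector damage. Treat that as a risk to check for your gene.

Choose the littermates. Map recombination with a reporter, stain both groups for VE-cadherin and LYVE1, and score matching blind-ended capillaries with genotypes concealed. Call the mutants' capillaries normal only if they match the controls, and otherwise report them as part of the phenotype.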